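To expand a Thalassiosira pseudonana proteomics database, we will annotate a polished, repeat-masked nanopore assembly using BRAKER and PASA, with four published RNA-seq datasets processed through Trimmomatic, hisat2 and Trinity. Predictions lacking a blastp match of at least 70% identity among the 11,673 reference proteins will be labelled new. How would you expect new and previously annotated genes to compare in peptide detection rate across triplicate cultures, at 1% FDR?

I first ask what separates these groups besides their annotation date. The reference already captured most long, conserved, well-expressed genes. Those left to discover should be enriched for short, weakly expressed or condition-specific genes. Using the same cultures and instrument does not cancel that difference, because short, scarce proteins offer fewer detectable peptides. Transcripts from the four published datasets may also reflect conditions absent from your cultures.

Could the new genes mostly be software inventions? Some will be, but repeat masking, polishing and transcript evidence address the main sources of false models, and a compact diatom genome is a fairly tractable target. I see no reason to expect a spurious majority, and low detection would not demonstrate one.

I also wonder whether the 1% FDR applies equally to both groups. A pooled threshold is dominated by matches to established proteins, so the error rate among new identifications could be several times higher. That matters when claiming an individual gene, but even a rough 5 to 10% false share among those hits would only slightly narrow a substantial gap.

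I therefore expect a clearly lower detection rate for new genes than for previously annotated ones, with a real minority supported by peptides and fewer appearing in all three cultures. The absolute rates will depend on proteomic depth. I would count only peptides unique to each group, estimate FDR separately for the new set, and compare genes matched for length and transcript abundance, which should shrink the gap.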